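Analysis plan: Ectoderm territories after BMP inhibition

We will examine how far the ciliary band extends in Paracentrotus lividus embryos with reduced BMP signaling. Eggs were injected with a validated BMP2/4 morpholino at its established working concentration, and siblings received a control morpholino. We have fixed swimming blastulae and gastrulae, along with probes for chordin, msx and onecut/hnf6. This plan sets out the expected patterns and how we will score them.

We will use the standard BMP knockdown phenotype as our prediction. That choice would need a dose check if we were overexpressing Smad6, which also interferes with the related Smad machinery used by Nodal. In this species, smad6 mRNA is BMP-selective below about 180 µg/ml, but above about 220 µg/ml it suppresses Nodal targets and spreads onecut/hnf6 throughout the ectoderm. Our embryos received a morpholino against the BMP2/4 ligand, so that cross-inhibition does not arise and no titration for it is needed.

We expect chordin to persist ventrally, msx to be lost dorsally, and onecut/hnf6 to extend across the dorsal ectoderm. Nodal should continue to exclude ciliary band identity from the ventral territory.

We will score chordin by in situ hybridization at swimming blastula, and msx and onecut/hnf6 at gastrula, when the normally broad early onecut/hnf6 pattern has resolved. For each marker, we will report the proportion of embryos showing each pattern alongside control siblings. Residual dorsal gene expression in the vegetal-most ectoderm will not count as failed knockdown. Dorsal band expansion will be attributed to BMP loss.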